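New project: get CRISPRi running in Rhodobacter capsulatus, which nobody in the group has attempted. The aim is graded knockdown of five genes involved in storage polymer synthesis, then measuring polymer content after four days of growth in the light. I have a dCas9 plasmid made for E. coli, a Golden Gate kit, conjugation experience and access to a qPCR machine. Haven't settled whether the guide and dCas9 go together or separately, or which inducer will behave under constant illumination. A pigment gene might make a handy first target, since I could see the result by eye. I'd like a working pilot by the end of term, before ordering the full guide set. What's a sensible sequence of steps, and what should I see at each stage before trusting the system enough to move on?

I'll put dCas9 and guide together on a mobilisable pBBR1 plasmid, using IPTG because anhydrotetracycline degrades in light.

1. Choose an antibiotic that promptly kills illuminated wild type. Reclone with promoters active in Rhodobacter and conjugate. I should recover intact plasmid.
2. Titrate 0 to 1 mM IPTG with a non-targeting guide. Growth should match the empty vector; otherwise I'll weaken dCas9 expression.
3. Target crtI with three guides binding the non-template strand near its start. I want a colour change after five or more doublings and roughly 80% knockdown by RT-qPCR. If neither appears, I'll check dCas9 by western.
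4. Repeat over four illuminated days, expecting graded, lasting repression. If it fades, I'll check for plasmid loss by qPCR and change marker below one copy per chromosome. Leakiness or continued escape would justify chromosomal integration.
5. Target phaC, expecting less polymer per dry weight.

Then I'll order three guides per gene, checking operons for downstream silencing.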